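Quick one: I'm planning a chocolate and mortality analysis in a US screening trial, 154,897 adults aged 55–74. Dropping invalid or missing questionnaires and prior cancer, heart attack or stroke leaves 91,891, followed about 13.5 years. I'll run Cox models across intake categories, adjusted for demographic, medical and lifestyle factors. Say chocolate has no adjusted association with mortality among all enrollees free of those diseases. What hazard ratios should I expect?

The loss of about 40% of enrollees looks large, but it combines two different filters. Removing prior cancer, heart attack and stroke simply defines the population in which the adjusted association is stated to be null, so it cannot bias the result relative to that population. Likewise, any residual confounding, such as unwell people avoiding chocolate, is already included in that stated null.

The questionnaire filter does something besides removing unusable data: it tends to retain healthier, more conscientious people. That lowers overall mortality, but a reduction shared across intake categories cancels in a hazard ratio. Bias requires retention to depend jointly on chocolate intake and prognosis, beyond the adjusted factors. As a rough illustration, if a quarter of eligible people were missing and had 1.5 times the mortality of responders, the retained rate would be about 11% below the full rate. To produce a hazard ratio near 0.9, almost all of that depletion would have to occur among consumers and almost none in the reference group. Chocolate intake is unlikely to govern questionnaire completion so strongly, and a distortion of a percent or two is more plausible.

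Returning a questionnaire also requires surviving until it is administered. That requirement applies to every intake category, and starting follow-up at completion deals with it, so it offers no reason to expect a gradient.

The expected hazard ratios are therefore close to 1.0 in every category, with no consistent trend. Assuming roughly 15,000 to 20,000 deaths and reasonably sized categories, most estimates should fall between about 0.95 and 1.05, with confidence intervals usually including one and somewhat more scatter if the reference group is small.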